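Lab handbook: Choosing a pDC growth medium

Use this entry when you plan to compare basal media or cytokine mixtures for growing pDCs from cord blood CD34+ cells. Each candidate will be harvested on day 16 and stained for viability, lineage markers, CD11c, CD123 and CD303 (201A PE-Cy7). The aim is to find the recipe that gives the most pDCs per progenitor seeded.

1. Check the stain before ranking recipes. Poorly blocked CD123-intermediate cells pick up CD303 antibody nonspecifically, so a medium favoring them could win undeservedly.
2. Prepare five aliquots: unblocked, routine blocker, human IgG, TruStain FcX, and the last two combined. Fluorescence-minus-one controls contain no CD303 antibody and cannot expose its binding.
3. Make the combined tube 50 µL in total, including 2.5 µL of each blocker. After 15 minutes at room temperature, stain with no wash. IgG stocks vary, so titrate each one.
4. Read CD303 at each CD123 level. The pair nearly abolishes intermediate staining while preserving the genuine signal on high cells.
5. Follow up persistent intermediate staining with IgG plus monocyte blocker and a CLEC4C mRNA assay on sorted cells, because persistence alone doesn't prove expression.
6. Given selective loss, try counting only CD123-high cells that remain positive. This rule is provisional and excludes a few TLR9 responders and likely precursors.
7. Apply the effective block to every candidate, record cells that lost signal as CD303-negative, and choose the medium from those counts.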